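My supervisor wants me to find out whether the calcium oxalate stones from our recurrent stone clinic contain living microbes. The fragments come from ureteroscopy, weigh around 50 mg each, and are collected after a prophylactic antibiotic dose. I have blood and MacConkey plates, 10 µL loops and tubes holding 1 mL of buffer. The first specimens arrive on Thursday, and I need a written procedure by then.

A colony appears only when a cell survives the antibiotic, escapes the mineral and lands in the hundredth of the suspension that I plate. With few survivors, slightly worse escape means no colonies at all. A quick hand grind leaves chunks, so I would probably call some colonized stones negative. My procedure will specify one 15-second bead-beating cycle near 8,000 rpm, with metal beads in the 1 mL of buffer, and identification of even single colonies. The extra release seems to outweigh the killing. The benefit's size is uncertain, so I will also grind matched spare fragments and compare.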